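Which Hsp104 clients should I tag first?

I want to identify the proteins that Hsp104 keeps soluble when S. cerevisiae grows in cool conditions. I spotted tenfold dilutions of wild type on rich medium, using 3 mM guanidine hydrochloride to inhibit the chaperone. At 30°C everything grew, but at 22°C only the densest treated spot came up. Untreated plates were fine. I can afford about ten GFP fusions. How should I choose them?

Hold off on the fusions, because those plates do not show a need for Hsp104. Guanidine has other effects, and its toxicity rises sharply in the cold. Losing the dilute wild-type spots on 3 mM at 22°C is unsurprising.

The deciding experiment is to spot an hsp104 deletion beside its parent at 22°C and 30°C without any drug. If the deletion grows normally in the cold, loss of Hsp104 cannot explain your phenotype, and it gives you no reason to hunt for clients. Put the deletion on guanidine too, since any inhibition there must act through something else.

Should you still want the inhibitor for cold experiments, test dilution spots on 0, 0.5, 1, 2 and 3 mM at 22°C. Keep the highest concentration that dependably yields separate colonies, then verify that it cures a prion reporter strain at that temperature. There may be no dose that does both.

I would not switch straight to tagging sterol enzymes, either. Some ergosterol mutants respond unusually to guanidine, but that mechanism remains unproven.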